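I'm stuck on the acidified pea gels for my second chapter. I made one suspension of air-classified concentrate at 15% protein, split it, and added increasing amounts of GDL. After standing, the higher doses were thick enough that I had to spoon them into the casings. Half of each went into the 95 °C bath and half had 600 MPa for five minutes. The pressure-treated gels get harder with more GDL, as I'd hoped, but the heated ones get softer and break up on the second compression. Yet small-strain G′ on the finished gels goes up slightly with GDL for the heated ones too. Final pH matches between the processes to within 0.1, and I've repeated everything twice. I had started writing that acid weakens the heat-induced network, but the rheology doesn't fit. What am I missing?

My best bet is trapped air. GDL turns the suspension into a weak gel that holds bubbles from mixing and spooning. They expand and merge into voids at 95 °C, whereas 600 MPa shrinks them. Flaws hurt fracture strength far more than G′, so the heated network could be stiffer yet fail sooner, and do so in every repeat.

There are two other candidates:

1. The GDL had started setting the suspension, and spooning broke it into lumps that heat didn't rejoin. Look for cracks along seams.
2. Acid really does make the heated gel coarser and more brittle as it nears the isoelectric point. That can also raise G′, and a smaller dose is the remedy.

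First, slice and photograph both sets of gels, look for round holes and compare densities. Lower density in the high-dose heated gels points to air.

Then degas while the suspension is still fluid, since a brief spin won't reliably clear it once thick. Stir in GDL gently, fill immediately and let it acidify in the casings. Working cold buys time. Include a high dose spooned late as your control, and run both processes at matched pH. This may not remove all the air, so slice again. If the holes shrink and hardness recovers, handling was responsible. Weigh any liquid the pressure gels expel too, as losing it concentrates the protein and may add firmness.

If flawless gels still crumble, measure fracture stress and strain in a single compression and check the structure by confocal microscopy, staining for starch too, since heat and pressure gelatinise it differently. Hold that sentence for now, because hardness measured after cracking doesn't tell you the network's stiffness.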